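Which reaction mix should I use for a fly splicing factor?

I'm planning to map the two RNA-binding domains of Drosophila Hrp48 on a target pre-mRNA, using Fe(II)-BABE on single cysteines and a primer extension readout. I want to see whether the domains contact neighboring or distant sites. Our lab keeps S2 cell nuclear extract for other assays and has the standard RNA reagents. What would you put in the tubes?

Most people would start with recombinant protein, RNA and buffer. Do that, but don't stop there, because nuclear extract needn't spoil the cleavage. Human PTB cuts FAS pre-mRNA at specific sites in dilute HeLa extract, and on limited evidence the signal over background improves. Neither Hrp48 nor fly extract is known to share that gain, so test it directly.

Beside the buffer reactions, run a set with 9% nuclear extract, 1 mM ATP and 20 mM creatine phosphate. Use 0.1 µM RNA and 0.9 µM active conjugate in both. These amounts work for PTB but aren't known optima. Each set needs a separate mock-conjugated, cysteine-free lane.

Bind for 30–45 minutes at 30°C, chill, and give the samples 10 minutes on ice with 5 mM fresh ascorbic acid and 0.025% H₂O₂. Normalize using unchanging bands and calculate conjugate-to-control ratios within each set.

Check that domain mutations weaken the cuts, above all if extract alters the pattern. Then go with the S2 condition only if replicates show clearer cuts in it.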